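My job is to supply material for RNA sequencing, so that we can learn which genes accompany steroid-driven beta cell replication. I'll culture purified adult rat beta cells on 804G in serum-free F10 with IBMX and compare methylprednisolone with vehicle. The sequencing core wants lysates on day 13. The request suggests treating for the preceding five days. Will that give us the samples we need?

Five days back puts my first dose on day 8. By day 6 these cells have already stopped proliferating in response to methylprednisolone, even though they're alive. I'd get RNA and perhaps a gene list, but it wouldn't come from cultures driven to replicate. Steroid given continuously from day 1 keeps DNA synthesis high past my delivery date, so the answer is a longer treatment. I'll start 1 µM and vehicle after overnight attachment, replenish every 72 hours, confirm the response with EdU in sister wells over days 10–13, and lyse on day 13.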